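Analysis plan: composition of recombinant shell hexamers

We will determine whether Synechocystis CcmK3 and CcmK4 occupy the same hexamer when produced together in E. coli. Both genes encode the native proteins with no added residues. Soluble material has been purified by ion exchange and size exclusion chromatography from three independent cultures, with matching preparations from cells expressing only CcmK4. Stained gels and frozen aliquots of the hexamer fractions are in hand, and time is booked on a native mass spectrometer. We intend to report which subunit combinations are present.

The existing preparations will be analysed directly. Construct design can obscure this association when the proteins carry affinity or epitope tags, because C-terminally tagged CcmK4 appears to be proteolysed and tagging both partners at the same end weakens co-purification signals. A tagged experiment would therefore use N-terminal His on CcmK4 and C-terminal FLAG on CcmK3. Our proteins have their native termini and were purified by charge and size. There is no tag placement to optimise, and no recloning is needed.

1. We will confirm from the stained gels that each fraction contains enough shell protein to analyse. A preparation with little or none will count as a failed recovery and will not be read as evidence against mixing. We will not require a doublet, since the monomers are close in mass.
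2. We will measure the monomer masses under denaturing conditions and compare them with the expected values, allowing for removal of the initial methionine.
3. We will calculate each candidate hexamer mass as n times the CcmK3 mass plus (6 − n) times the CcmK4 mass, for n from zero to six.
4. We will exchange the samples into ammonium acetate and record native spectra under gentle conditions, keeping the settings constant. The CcmK4-only preparations will identify the homo-hexamer peaks and their adducts.
5. We will assign additional charge-state series to the candidate masses. Work with tagged proteins suggests looking mainly for one CcmK3 with five CcmK4, and sometimes two with four, but all compositions will be considered.
6. We will isolate each proposed mixed species and dissociate it. Release of both kinds of monomer from a species of the matching hexamer mass will be our criterion for co-assembly.
7. We will report the compositions found in each culture separately, treating peak intensities as only approximate guides to abundance.

Our conclusions will apply to soluble hexamers recovered from E. coli. They will not establish that those hexamers enter native carboxysome shells.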